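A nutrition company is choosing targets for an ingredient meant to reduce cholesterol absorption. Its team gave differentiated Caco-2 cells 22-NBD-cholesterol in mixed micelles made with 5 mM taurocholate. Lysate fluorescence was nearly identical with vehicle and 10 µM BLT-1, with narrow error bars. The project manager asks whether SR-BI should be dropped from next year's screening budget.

1. Do these data justify dropping it?

No. This probe can miss substantial SR-BI activity here, however precise the measurement.

2. What should decide the budget?

Retest BLT-1 with 21-methylpyrenyl-cholesterol alongside NBD. If only pyrene uptake falls, probably by well over half, retain the target and size the screen using that tracer.

3. Can NBD become the passive counterscreen?

It needs local testing with carriers, ezetimibe and transporter knockdown first, because labs report differing behaviour. High ezetimibe doses in Caco-2, or deleting SR-BI in mouse macrophages, can diminish its uptake.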